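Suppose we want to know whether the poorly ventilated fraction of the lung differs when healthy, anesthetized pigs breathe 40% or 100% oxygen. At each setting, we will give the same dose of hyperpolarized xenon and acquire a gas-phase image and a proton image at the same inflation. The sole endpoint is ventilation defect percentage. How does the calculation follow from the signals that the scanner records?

First identify which resonance supplies the endpoint. Here it is the gas resonance alone, and that settles which corrections are needed.

Inhaled xenon mostly remains in the airspaces, where its frequency defines 0 ppm. A small portion dissolves in membrane tissue and red blood cells and resonates roughly 200 ppm away. In healthy ventilated pigs, the red cell peak moves down about 2 ppm between these oxygen settings, despite saturated arterial blood and contrary to the direction in human blood. Comparing that peak across scans calls for matched oxygen or a pig calibration against arterial oxygen pressure.

A gas-selective image does not use that peak. For a voxel v, its signal is approximately

S(v) = k × C(v) × G(v),

where G is the amount of xenon gas present, C describes coil sensitivity and flip angle, and k collects overall factors such as polarization and receiver gain. Oxygen speeds the loss of polarization, which in a brief acquisition mainly changes the overall scale. No term contains the red cell frequency, whatever makes it move. The ordinary calculation therefore follows.

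1. Segment the lungs on the proton image, register that mask to the xenon image, and exclude the large airways. Call the number of remaining voxels N.
2. Apply your usual bias-field correction to remove the smooth variation in C.
3. Normalize each image by its own reference intensity, as your pipeline defines it. This cancels k and leaves relative gas content.
4. Apply your established defect threshold identically to both images. Call the number of voxels below it D.
5. Calculate the ventilation defect percentage as 100 × D/N.
6. Subtract each pig's value at 40% from its value at 100%, and report the mean paired difference with a confidence interval.

Every step depends only on gas intensity and anatomy. Run the standard paired comparison, with no shift calibration.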